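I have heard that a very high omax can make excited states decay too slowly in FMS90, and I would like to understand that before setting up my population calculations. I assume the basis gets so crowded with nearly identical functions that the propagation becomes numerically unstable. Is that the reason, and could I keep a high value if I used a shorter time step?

The slowdown occurs in a two-dimensional butatriene cation model, and its known cause is rejected spawns. Besides capping overlap with existing functions after back-propagation, omax sets the minimum parent–child overlap at spawning. At 0.9, useful children miss that minimum. At 0.1, they exceed the cap, which also slows transfer. Shorter steps leave those rules unchanged. The effect in full-dimensional molecules isn't established, but avoiding extremes is cheap. Start at 0.6, stay around 0.4–0.6, limit poptospawn to 0.01, and decrease csthresh until your populations hold steady.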